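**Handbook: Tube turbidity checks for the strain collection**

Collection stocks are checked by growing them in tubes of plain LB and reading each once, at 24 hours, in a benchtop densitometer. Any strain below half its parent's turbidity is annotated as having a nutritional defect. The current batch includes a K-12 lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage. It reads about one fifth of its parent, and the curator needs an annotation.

1. Withhold the nutritional label. Such lysogens can grow at the parental rate and then partly clear in early stationary phase, ending near 10-30% of parental density. Spontaneous prophage induction is the likely explanation.
2. Read fresh tubes repeatedly over 24 hours, within the instrument's linear range. One reading cannot distinguish cells that never grew from cells that lysed. Record doubling time, peak, endpoint and 1 − endpoint/peak.
3. Measure phage copies relative to the chromosome in each medium, because turbidity cannot identify the cause. For exponential starter and final whole culture, find ΔCt = Ct(phage) − Ct(reference). The increase is 2 raised to (starter ΔCt − final ΔCt).
4. Write "decline consistent with induction" if turbidity falls and copies rise sharply. A metabolic annotation needs minimal-medium defects that do not track copy increases.
5. Test surviving colonies by PCR to verify that the prophage remains.
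6. Judge each stock by its own curve. Evidence covers few strains, tube aeration may alter the response, and lysogens of another Stx2a phage, 933W, can release no detectable phage without induction.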